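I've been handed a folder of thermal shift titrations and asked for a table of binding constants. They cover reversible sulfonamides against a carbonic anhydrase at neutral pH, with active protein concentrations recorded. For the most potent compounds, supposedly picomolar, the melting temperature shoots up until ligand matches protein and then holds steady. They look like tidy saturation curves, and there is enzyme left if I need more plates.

Wait, equilibrium melting temperatures shouldn't level off there. Perhaps these ligands let go too slowly. Fitting those flat stretches would bias my constants upward, so I'll pin each depletion model to just the ligand-free Tm and the first saturated point.

That fix is thinly supported, so I'll spend the spare enzyme at pH 5, where affinity drops, with matching unfolding parameters. Multiplying each Kd by the fractions of deprotonated sulfonamide and enzyme carrying zinc-bound water gives its intrinsic value. Wherever the two pH values disagree beyond roughly twofold, I'll mark the entry unconfirmed.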